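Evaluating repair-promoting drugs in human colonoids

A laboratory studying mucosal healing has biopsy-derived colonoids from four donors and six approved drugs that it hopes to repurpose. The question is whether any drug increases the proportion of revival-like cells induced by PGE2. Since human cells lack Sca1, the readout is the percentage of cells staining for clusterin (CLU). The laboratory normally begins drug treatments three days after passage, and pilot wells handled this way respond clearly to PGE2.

The first task is to establish when to dose. In mouse small intestinal organoids, the revival regulator YAP is transiently active over approximately the first three days. An agent that maintains YAP activity without starting it can enhance PGE2 from Day 1, yet have almost nothing to maintain by Day 3. PGE2 induces revival cells on both schedules, so a responsive pilot does not establish that enhancement is detectable.

This behavior is known for just one compound, melatonin at a high dose, and its mechanism is inferred. The mouse timetable cannot be assumed for human colon, which must be characterized directly.

1. Passage each donor line on Day 0. Stain untreated wells for nuclear YAP every day through Day 4, continuing if the signal has not fallen.
2. Start drug or vehicle while nuclear YAP is still high. If the course resembles that of mouse small intestine, use Day 1.
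3. After 24 hours, replace the treatments with or without PGE2, creating four groups of identical age. These controls account for the background caused by passaging. Try 500 nM PGE2, reducing it if induction saturates.
4. After another 24 hours, determine the CLU-positive percentage. Assay death separately, since poor growth may represent reversible quiescence.
5. For each donor, compute (drug plus PGE2 − PGE2 alone) − (drug alone − vehicle). Reproducibly positive values indicate a greater than additive response.
6. For hits and important negatives, compare early and late addition with equal exposure times, measuring active YAP and its target genes as well. Enhancement restricted to the early start suggests maintenance of existing activity.

Melatonin at 500 µM is a reasonable candidate reference, although it needs validation in these cells. Any drug that fails only on the customary late schedule should be recorded as untested early and repeated before it is abandoned.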